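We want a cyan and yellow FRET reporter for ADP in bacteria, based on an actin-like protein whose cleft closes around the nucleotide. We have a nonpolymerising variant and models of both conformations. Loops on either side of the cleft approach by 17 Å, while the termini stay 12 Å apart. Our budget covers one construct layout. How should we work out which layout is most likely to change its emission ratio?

The neighbouring termini will hold two bulky fluorophores close together, restricting their angles. That matters because transfer rate is proportional to κ²/r^6, where r is separation and κ² is an orientation factor between 0 and 4.

Transfer competes with donor decay, so E = 1/[1 + (r/R0)^6], with R0^6 proportional to κ². Hence E/(1 − E) scales with κ²/r^6. At fixed distance, halving κ² lowers E from 0.50 to 0.33. Stationary termini can therefore signal, whereas loop displacement helps only if the protein still folds and closes with two large insertions.

Since the angles are unpredictable, sample them. Flank the intact protein with all pairings of five donors and five acceptors, native and circularly permuted. Keep those whose peaks move oppositely with ADP, tune each linker over three, five and seven residues, and confirm by donor lifetime. Titrate ADP–ATP mixtures and recalibrate in cells, because millimolar ATP may mask the response.

Reorientation remains an unproven explanation, and supporting comparisons are few. If the screen fails, try exposed loops away from the cleft.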